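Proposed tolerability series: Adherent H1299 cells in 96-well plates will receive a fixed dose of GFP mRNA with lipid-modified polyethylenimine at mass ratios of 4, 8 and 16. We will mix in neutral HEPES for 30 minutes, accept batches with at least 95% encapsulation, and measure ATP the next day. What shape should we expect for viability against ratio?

Reviewer's comment: This series treats the amount of one component as the only variable, but changing it may also change particle size. Where a stabiliser runs short, particles merge, and because settling speed rises with the square of diameter, cells on the floor of a well probably receive much more material.

The polymer is your stabiliser, and ratio 4 has least of it. Viability may therefore be worst there and improve at 8, before any harm from free polymer appears. Anyone expecting a steady decline would discard that first point as a plating error.

Such carriers can aggregate at low ratios while encapsulating almost everything and carrying more than +40 mV, and they then kill more cells and express more strongly. Your threshold has to be measured, so add light scattering at 30 minutes for each ratio before predicting the curve. For any micron-sized sample, run a twin of identical composition mixed at pH 5.4, plus buffer-only and polymer-only controls. If aggregation is responsible, the twin should be smaller and better tolerated.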